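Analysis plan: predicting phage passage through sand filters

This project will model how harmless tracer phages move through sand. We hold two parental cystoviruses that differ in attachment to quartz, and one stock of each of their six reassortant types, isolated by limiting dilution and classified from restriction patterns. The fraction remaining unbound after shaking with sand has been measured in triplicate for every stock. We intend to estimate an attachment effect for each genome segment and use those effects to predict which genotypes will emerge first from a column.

Model fitting will follow verification of the stocks. Each genotype is represented once, so one wrong label can distort the segment effects and every column prediction. Triplicates repeat that error. A dilution-derived stock may contain two populations despite a tidy restriction pattern, and a weakly binding minority could supply most of the unbound phage. Evidence on how often stocks are mixed is limited and may not apply to these phages, so we will check directly.

1. **Stock identity.** All segments will be sequenced from the assayed passages and the parents actually crossed. Raw reads showing both parental alleles at multiple sites within any segment will mark a stock as mixed, whatever its consensus.

2. **Sensitivity.** Parental mixtures of known composition will define a separate detection threshold for L, M and S.

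3. **Possible minority contribution.** We will compute f = (observed − low)/(high − low) from untransformed unbound fractions. Observed is the stock's lower confidence bound, and low and high are the parental values. An undetected population will be discounted only where f lies clearly above the threshold. Samples will be counted without enrichment, which could exaggerate rare genotypes.

4. **Confirmation in subclones.** Each stock will undergo further plaque purification, and several descendants will be genotyped and assayed. Discordance will be treated as a sign of mixture, and values from verified descendants will replace the originals.

5. **Other sequence changes.** Differences from the parents will be catalogued. Because descendants retain founder mutations, effects must recur in independent crosses and reverse in reciprocal genotypes. Parental reads will be searched for pre-existing variants common to those isolates.

6. **Prediction.** Attachment will be regressed on segment origin in verified clones, and consistent effects will enter the column model with their uncertainty. Any remaining association will be reported as based on detected genotype, without exclusion of mixture or additional mutations.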